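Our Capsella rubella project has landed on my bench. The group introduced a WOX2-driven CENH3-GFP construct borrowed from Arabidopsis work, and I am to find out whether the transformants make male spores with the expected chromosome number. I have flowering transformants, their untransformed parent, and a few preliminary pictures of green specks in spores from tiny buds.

Those specks may not be centromeres. In Arabidopsis, meiocytes, tetrads and young microspores carry a green autofluorescent dot, regardless of transgene, until the mid-uninucleate stage. WOX2-driven labeling arrives only in late uninucleate spores, so I will target those: enlarged, vacuolate cells with one decondensed nucleus and no mitotic doublets. Even Arabidopsis results differ among labs, and Capsella needs its own calibration. I will image transformed and untransformed bud series identically, then count through whole nuclei only where the untransformed spores lack dots and reporter dots are clear.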